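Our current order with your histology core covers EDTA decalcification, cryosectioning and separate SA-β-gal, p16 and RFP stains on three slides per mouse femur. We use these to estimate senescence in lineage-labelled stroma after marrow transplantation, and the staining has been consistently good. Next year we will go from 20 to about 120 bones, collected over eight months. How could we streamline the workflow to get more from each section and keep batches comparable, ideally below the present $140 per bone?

I'd combine p16 and RFP into one immunofluorescence stain with DAPI, and keep SA-β-gal on the adjacent section. That takes you from three slides to two with little risk, and shows directly which labelled cells express p16.

If recipients are irradiated or their marrow is fatty, add perilipin in the spare green channel. Adipocytes inherit the stromal label, can carry both senescence markers and have thin rims that resemble stroma, so extra fat could read as stromal senescence. How much this matters after transplantation is uncertain, so check a few existing bones first, using z-stacks to assign nuclei.

It is also worth piloting a single slide on six to eight bones, running X-gal first and immunofluorescence afterwards. X-gal precipitate can quench fluorescence, so adopt this only if the counts match your separate stains. Put p16 in far-red to reduce marrow autofluorescence, and use primary antibodies from different hosts.

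For the larger series, I would arrange the following:

- Process bones as they arrive, keeping your present fixation and EDTA times fixed. SA-β-gal activity declines in storage, so stain at a consistent, short interval after collection, with the same pH and incubation time.
- Embed two or three femurs per block in a recorded, asymmetric layout. This will probably save the most if charges are per block and slide.
- With the two-slide format, store sections at −80°C and run immunofluorescence in batches of 20 to 30 bones, balancing experimental groups within each. Cut spares at the same sitting.
- Reserve one lot of each antibody, and include positive reference, reporter-negative and no-primary sections in each run. Repeat a few bones from the previous batch to reveal drift.
- Scan with fixed settings and use one blinded QuPath workflow. Report both the positive fraction of RFP cells and RFP cells per marrow area, with the mouse as the replicate. If you add perilipin, give both separately for adipocytes and stroma.

At today's rate, 120 bones would cost $16,800. As an illustration, if $50 covers processing and each stained slide costs $30, two slides would cost $110 per bone, or about $80 with two bones sharing each slide, before multiplexing and scanning charges. Request an itemised volume quote for both formats, and settle the protocol before the first study bone arrives.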